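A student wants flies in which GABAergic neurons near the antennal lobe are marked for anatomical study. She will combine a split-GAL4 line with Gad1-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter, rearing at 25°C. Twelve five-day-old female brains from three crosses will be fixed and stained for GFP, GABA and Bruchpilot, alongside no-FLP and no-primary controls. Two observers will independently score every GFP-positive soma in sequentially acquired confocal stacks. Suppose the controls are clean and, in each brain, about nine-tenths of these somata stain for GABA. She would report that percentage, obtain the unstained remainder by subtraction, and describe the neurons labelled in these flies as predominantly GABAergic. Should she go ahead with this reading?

We should first ask what makes a cell green here. FLP removes the stop cassette permanently, so GFP marks a cell with split-GAL4 activity in which Gad1-LexA was active at some point, possibly in a precursor. Transient developmental expression could therefore label neurons that are not GABAergic in the adult. That would matter if she inferred transmitter identity from the genetics alone, but she stains for GABA in the adult cells themselves. Reporter leak is covered by the clean no-FLP control.

Now we follow the brain through staining. GABA is small and soluble, so incomplete fixation and detergent washes can remove it, while strong crosslinking can restrict antibody access. Both mainly hide true positives and would not readily manufacture a large majority. Fixative autofluorescence and nonspecific secondary binding could add signal, but should appear in the no-primary control. Sequential acquisition makes bleed-through from GFP unlikely, and Bruchpilot lies mainly in neuropil, away from the somata being scored.

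The no-primary control does not test the GABA antibody's own specificity. However, the staining agrees with an independent marker of GABA synthesis, in a region known for GABAergic neurons, so we have little reason to suspect widespread cross-reaction.

Does the subtraction conceal anything? Every GFP-positive soma is scored, so stained and unstained cells make up the same counted set, and the remainder is simple arithmetic. It would mislead only if she called those cells non-GABAergic or assigned them another transmitter. Similarly, incomplete recombination and deliberate selection through Gad1 prevent us from generalising to the whole split-GAL4 pattern, but she describes only the neurons labelled in these flies.

She should go ahead as planned. With about nine-tenths staining in every brain, the risk that an artefact created the majority looks small, and we can be confident in the description “predominantly GABAergic”.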